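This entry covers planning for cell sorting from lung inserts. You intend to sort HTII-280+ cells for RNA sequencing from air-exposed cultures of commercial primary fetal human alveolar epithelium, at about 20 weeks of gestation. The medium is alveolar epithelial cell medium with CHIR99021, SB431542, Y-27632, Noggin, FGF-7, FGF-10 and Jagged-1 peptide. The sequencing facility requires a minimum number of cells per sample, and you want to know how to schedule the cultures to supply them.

A schedule that lifts at confluence will probably deliver fewer cells to the sorter, and you could wrongly blame the lot. Type II cells accumulate after the monolayer closes, around day 3, and become more plentiful submerged than in air. They reach roughly a tenth of the culture, peaking near day 14 before declining. Keep supplemented medium in both chambers for 7–14 days, and no longer. The population persists after a day-14 lift, so for sorting, remove the apical medium on that day and harvest 7–14 days later.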